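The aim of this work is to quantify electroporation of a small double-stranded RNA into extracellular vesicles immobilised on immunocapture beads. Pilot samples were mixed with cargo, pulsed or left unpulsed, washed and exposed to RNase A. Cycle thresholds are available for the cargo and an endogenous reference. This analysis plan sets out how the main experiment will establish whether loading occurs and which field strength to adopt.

Cargo measured in bead preparations includes RNA adsorbed to the beads, some of which outlasts washing and nuclease. This shared background inflates apparent content and drags fold changes toward one, so the pilot cannot settle either question.

**Preparation.** The decisive measure will be a 5-minute, room-temperature block with 25 µg/mL poly(A) carrier RNA, applied before cargo and left in place. Aliquots will then receive 0, 1 or 3 kV/cm, because stopping at the conventional 1 kV/cm may sacrifice loading.

**Endpoint.** Enrichment will equal E_cargo^ΔCt_cargo divided by E_reference^ΔCt_reference, taking E as each assay's per-cycle amplification factor and ΔCt as unpulsed minus pulsed. Paired samples will share blocking and storage conditions.

**Acceptance criteria.** As these conditions have not been validated widely, we will require lower unpulsed signal with the block than without it, and increasing enrichment with field. Detergent plus nuclease will test encapsulation. Vesicle-free beads, normalised to a spike-in, will provide a high estimate of adsorption.

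**Interpretation.** Any gain from blocking will be attributed to cleaner measurement rather than greater uptake.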